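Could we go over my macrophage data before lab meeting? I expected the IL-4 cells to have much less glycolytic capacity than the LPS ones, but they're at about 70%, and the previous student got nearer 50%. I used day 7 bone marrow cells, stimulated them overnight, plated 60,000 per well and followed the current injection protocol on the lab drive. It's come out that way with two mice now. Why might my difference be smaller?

My first suspicion is that you and the previous student measured capacity differently, so compare the current protocol with the injections in their original run files. Your 70% is believable in itself, since IL-4 also increases macrophage glycolysis. I'd consider these causes, in order.

1. The injections or calculation changed. Oligomycin only raises glycolysis enough to meet ATP demand, whereas monensin adds demand and could reveal more reserve in IL-4 cells than in LPS cells already near their ceiling. If your protocol includes monensin, recalculate using the readings just before it. A ratio near 50% would largely explain things. Match the baseline subtraction too.

2. Your LPS response is weaker. Check the dose, lot and duration, and whether they added interferon gamma. Typical conditions are 100 ng/mL LPS, with or without 20 ng/mL interferon gamma. Strongly activated cells should have suppressed OCR and nitrite in the overnight medium. If yours don't, try fresh LPS.

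3. The cell numbers differ by assay time. IL-4 can promote proliferation, while LPS can cause some death, so equal plating doesn't guarantee equal numbers. Normalize to nuclear counts, and check what the previous student used.

4. The starting macrophages differ. L929 medium versus recombinant M-CSF, or a new serum lot, can shift both responses. Match these if the first three checks turn up nothing.

Before the meeting, put your absolute rates beside theirs, provided the medium and instrument match. Higher IL-4 values point toward the injections, while lower LPS values suggest weak activation or cell loss. Show each mouse separately, and say that the direction agrees but the size may depend on the method.

For the third mouse, run oligomycin, rotenone/antimycin and then monensin (around 20 µM) sequentially with glucose present, including unstimulated cells. That gives you both definitions of capacity in the same wells. If it's still 70% by both, with good nitrite and arginase 1 induction in the respective groups, I'd trust your number.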